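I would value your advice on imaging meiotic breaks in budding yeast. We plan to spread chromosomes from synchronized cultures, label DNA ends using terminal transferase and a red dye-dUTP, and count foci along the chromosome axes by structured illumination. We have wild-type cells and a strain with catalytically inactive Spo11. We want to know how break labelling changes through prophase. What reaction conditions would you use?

Let your Spo11-inactive strain decide. It makes no programmed meiotic breaks, so it shows how many foci arise from other sources, including any damage caused by spreading. Simply maximizing wild-type foci could reward those sources.

For fixed, pre-extracted human cells, there are reports of fewer signals when the reaction is shortened or natural dNTPs are increased. Even there, the difference may not consist of real breaks, and yeast spreads need their own test.

1. Spread both strains at the same time in early prophase.
2. Try the human-cell starting conditions of 50 µM dye-dUTP and 10 µM total dNTPs, kept humid at 37 °C for 12 hours.
3. On further slides of both strains, change only the time to one hour, or only the dNTPs to 100 µM.
4. Leave out the enzyme on one slide per duration.
5. Score foci per spread with unchanged thresholds, and subtract mutant from wild type.

Run your time course with the condition giving the largest difference and nearly empty enzyme-free slides, and plot the excess over the mutant at each time.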